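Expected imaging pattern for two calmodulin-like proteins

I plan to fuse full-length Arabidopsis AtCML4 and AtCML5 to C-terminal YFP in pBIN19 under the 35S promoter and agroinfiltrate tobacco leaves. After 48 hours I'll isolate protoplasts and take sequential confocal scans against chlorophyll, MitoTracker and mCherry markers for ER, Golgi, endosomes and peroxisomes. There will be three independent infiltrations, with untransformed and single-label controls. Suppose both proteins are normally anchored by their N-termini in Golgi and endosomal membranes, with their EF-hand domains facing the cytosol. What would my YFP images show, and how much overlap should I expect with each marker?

The first consideration is whether the tag preserves targeting. A C-terminal YFP leaves the N-terminal anchor free and sits beside the EF hands in the cytosol. It is therefore shielded from the acidic endosomal lumen, which could otherwise dim it, and both Golgi and endosomal pools should be visible.

Expression from the 35S promoter could back protein up in the ER or push it onward to the plasma membrane or tonoplast. To change the interpretation, this spillover would have to overwhelm the punctate signal in most cells. At 48 hours it is more likely to affect mainly the brightest protoplasts, so dim to moderate expressers should give a representative pattern.

Movement during sequential scanning could also lower the apparent overlap. Plant Golgi stacks are roughly a micrometre across and can travel their own diameter in a second, although movement is often slower in protoplasts. Switching channels line by line makes this displacement negligible.

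The YFP images should therefore show many small, often mobile puncta in the cytoplasm around the vacuole and between chloroplasts, with similar patterns for AtCML4 and AtCML5. Larger structures may appear as rings, because the label is on the membrane. Overlap should be substantial but partial with the Golgi marker, and partial with the endosomal marker, since each identifies only some of the YFP compartments and any single endosomal marker labels only a subset of endosomes. The exact fractions cannot be predicted from the topology. There should be little ER overlap, apart from a faint network in strong expressers and close apposition to Golgi stacks, and only chance overlap with chlorophyll, MitoTracker or peroxisomes. Diffuse cytosolic and nuclear fluorescence should be weak.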